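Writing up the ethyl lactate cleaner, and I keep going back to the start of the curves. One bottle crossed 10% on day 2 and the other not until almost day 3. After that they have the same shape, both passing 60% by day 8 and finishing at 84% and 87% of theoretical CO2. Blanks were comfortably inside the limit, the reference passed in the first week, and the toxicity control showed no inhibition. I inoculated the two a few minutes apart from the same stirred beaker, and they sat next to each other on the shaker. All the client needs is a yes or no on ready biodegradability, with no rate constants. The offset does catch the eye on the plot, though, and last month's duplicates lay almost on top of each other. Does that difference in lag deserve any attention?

No, a lag difference of under a day is ordinary variation between bottles, and your answer for the client is yes, readily biodegradable. Even from one stirred beaker, each bottle gets a slightly different share of flocs and active degraders. Last month's pair just happened to match more closely.

Both bottles passed 60% well inside their 10-day windows, they finished three points apart against an allowance of 20, and your controls were fine. Plot both curves as they are and write something like: "The test item reached 84% and 87% of theoretical CO2, exceeded 60% within the 10-day window in both replicates, and met the criteria for ready biodegradability."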